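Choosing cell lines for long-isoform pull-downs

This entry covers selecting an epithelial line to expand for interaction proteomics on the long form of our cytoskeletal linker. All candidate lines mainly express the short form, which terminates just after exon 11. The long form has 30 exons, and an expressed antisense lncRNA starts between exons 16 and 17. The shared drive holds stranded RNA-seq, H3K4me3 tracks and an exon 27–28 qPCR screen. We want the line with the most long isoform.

A high exon 27–28 reading can arise without any long mRNA. An antisense promoter may also launch a sense transcript that splices its own unannotated first exon onto the host's later exons. This is known from Trdn in mouse heart and must be tested in each line here.

1. Locate the H3K4me3 peak at the lncRNA start, because it marks where the ambiguous region begins.
2. Look beside it for sense reads splicing into exon 17. If they are present, or coverage is too thin to tell, treat exons 17–30 as shared.
3. Rescreen with the forward primer in exon 16 and the reverse in exon 17. This is the essential step, because internally initiated RNA lacks the forward site. Requiring the splice also excludes unspliced antisense RNA.
4. Rank lines on the new, reference-normalised values. A clean melt curve does not rescue the old screen, since both RNAs give the same distal amplicon.
5. Blot the leading line before expanding it, because intermediate isoforms may carry the same junction and the pull-down needs full-length protein.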